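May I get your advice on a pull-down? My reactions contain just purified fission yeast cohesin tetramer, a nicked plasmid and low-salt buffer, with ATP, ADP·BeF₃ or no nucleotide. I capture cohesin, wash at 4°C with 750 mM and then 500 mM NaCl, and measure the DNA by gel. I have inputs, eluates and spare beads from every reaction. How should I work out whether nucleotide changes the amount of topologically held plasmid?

A hasty reading would write off any ADP·BeF₃ signal as a stalled gripping intermediate. That concern applies when cohesin and its loader meet DNA without hydrolyzing ATP. Together they form an enclosure that survives cold washes and must be removed in warm salt. The loader supplies one wall of that enclosure, however, and your reactions contain no loader. Your usual cold assay is appropriate.

1. Quantify each eluate against an input dilution series, keeping the bands within the detector's linear range.
2. Divide recovered DNA by input, correcting for the fractions run on the gel.
3. Check that cohesin capture is similar across conditions, and include a reaction without cohesin to measure sticking to the beads.
4. Divide the spare beads between a single-cutting restriction enzyme and a mock digest, then wash with salt and examine both beads and supernatants. Topologically held DNA should leave after cutting and remain in the mock.
5. Compare each nucleotide with the no-nucleotide sample across independent reactions.

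Loading without the loader tends to be inefficient, so measure the background carefully. Describe the result as loader-independent topological binding.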